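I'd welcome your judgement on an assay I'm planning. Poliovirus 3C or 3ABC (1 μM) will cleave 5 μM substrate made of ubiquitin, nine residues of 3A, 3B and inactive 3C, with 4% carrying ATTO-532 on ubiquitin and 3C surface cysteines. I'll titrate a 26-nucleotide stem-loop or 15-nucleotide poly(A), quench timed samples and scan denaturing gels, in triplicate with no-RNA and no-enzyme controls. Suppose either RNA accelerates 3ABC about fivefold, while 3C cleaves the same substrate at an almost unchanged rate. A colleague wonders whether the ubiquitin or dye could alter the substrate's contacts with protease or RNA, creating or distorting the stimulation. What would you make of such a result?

Let's list what each addition might do besides its job. Ubiquitin adds bulk near the cleavage sites and could alter access. ATTO-532 adds charge and an aromatic surface, and on 3C it could disturb RNA binding. Labelling only 4% doesn't reassure us, because those are the only molecules the scan sees.

However, both enzymes meet exactly the same substrate. If RNA simply exposed a tag-obscured site or dispersed dye-driven aggregates, 3C should speed up too, and it barely changes. An artefact would need a tag contact that is both specific to 3ABC and dependent on RNA, worth fivefold with two unrelated RNAs. That is possible but unlikely, whereas the extra 3AB region offers a natural route to an RNA response. Any effect of RNA on dye brightness should largely disappear on the denaturing gel.

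We can therefore read this as real RNA stimulation that depends on the enzyme's 3AB portion and doesn't require a particular stem-loop. The tags may shift absolute rates, but they are unlikely to create the contrast. Whether RNA activates the enzyme or helps it engage substrate remains open. A total-protein stain would cheaply show your colleague whether the unlabelled majority behaves the same way.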